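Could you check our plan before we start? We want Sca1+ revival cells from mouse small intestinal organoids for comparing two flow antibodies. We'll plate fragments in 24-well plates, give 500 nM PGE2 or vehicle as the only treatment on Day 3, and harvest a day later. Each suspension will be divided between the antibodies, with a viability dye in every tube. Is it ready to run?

Dead cells binding antibody would be the usual concern, but your viability dye lets you exclude them. Your timing does resemble a known trap, in which a treatment seems inert because a signal it relies on has subsided. Passaging activates YAP for roughly 72 hours, and an enhancer such as melatonin boosts PGE2 when added on Day 1 but not Day 3, probably because it needs that activity to sustain. PGE2 alone keeps working, which disguises the loss.

That trap requires an enhancer, however, and PGE2 is your only treatment. It induces Sca1+ cells in established cultures too, which is all an antibody comparison needs. Go ahead with Day 3 dosing, gate on live single cells, and compare how well each antibody separates the positive population.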